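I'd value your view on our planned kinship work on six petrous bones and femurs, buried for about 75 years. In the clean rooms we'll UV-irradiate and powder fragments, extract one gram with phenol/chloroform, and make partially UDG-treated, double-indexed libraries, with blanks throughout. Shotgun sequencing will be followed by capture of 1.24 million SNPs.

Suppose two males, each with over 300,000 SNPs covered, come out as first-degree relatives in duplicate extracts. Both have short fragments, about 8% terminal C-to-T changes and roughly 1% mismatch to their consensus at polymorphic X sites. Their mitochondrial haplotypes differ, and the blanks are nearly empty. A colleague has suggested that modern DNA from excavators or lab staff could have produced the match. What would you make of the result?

I'd begin by asking what contamination would have to do to make two unrelated men look this close. First-degree relatives show about a quarter less pairwise mismatch than unrelated people. One handler's DNA in both samples could lower the mismatch, but only at sites where both sampled reads came from that handler. By my rough calculation, it would need to supply around 70% of each sample.

Blanks never touched the excavation, so their cleanliness can't exclude that, and duplicate extracts could share contamination carried by the bone. The evidence within the samples is stronger. A male has one X chromosome, and about 1% mismatch at polymorphic sites suggests a few percent contamination at most. Could both samples be almost entirely one modern man, with a deceptively clean X? They would then look identical and share a mitochondrial haplotype, which they don't. Short fragments and 8% terminal damage after partial UDG treatment also support old DNA.

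I also wonder about the comparison, since kinship is scaled to the mismatch expected between unrelated people. Six remains give a small baseline, and external references may differ in ancestry or processing. However, that baseline would need to be inflated by roughly 15% to turn second-degree into a typical first-degree value, and by a third to do so for unrelated men. With similarly processed, ancestry-matched comparisons, that is unlikely, and this coverage should give tens of thousands of overlapping SNPs or more.

I would accept the first-degree relationship, as modern contamination is far too low to explain it. Full brothers should share their mother's mitochondrial haplotype, so clearly different haplotypes make these men most likely father and son. I would expect their Y lineages to agree, and would use age at death, burial dates or records to work out which was the father.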